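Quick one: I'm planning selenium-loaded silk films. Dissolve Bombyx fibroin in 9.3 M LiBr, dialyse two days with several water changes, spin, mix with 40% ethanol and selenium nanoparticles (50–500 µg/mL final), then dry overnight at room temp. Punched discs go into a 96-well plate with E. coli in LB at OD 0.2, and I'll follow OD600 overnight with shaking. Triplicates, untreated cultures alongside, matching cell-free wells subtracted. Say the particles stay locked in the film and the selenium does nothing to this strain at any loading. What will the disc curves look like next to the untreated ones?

With selenium out of the picture, I need to ask whether anything else in the disc affects growth or the reading. I'd start with lithium bromide, since 9.3 M is a lot to remove. Slowing E. coli in LB would take roughly tens to hundreds of millimolar. Two days of dialysis with several changes should bring it to around millimolar or below, and the small amount in one disc is then diluted into the well. The ethanol would need to reach a few percent in the culture, which means several microlitres per well, and a thin film dried overnight won't hold that much. Its lasting effect is to promote beta-sheet formation, which helps keep the disc insoluble.

Next I wonder about the silk itself. Fibroin isn't appreciably antibacterial, and it has none of the strong positive charge that makes a carrier like chitosan active. Nor should it act as food, because E. coli degrades crystalline fibroin poorly and LB already supplies plenty of peptides. Some cells will stick to it, but probably very few compared with a shaken culture starting at OD 0.2.

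That leaves the disc sitting in the light path. Ethanol-treated silk can be cloudy, and the selenium will add extinction at 600 nm as loading rises. Cell-free wells with matching discs remove that offset on average. A disc that shifts during shaking can cause jumps or small mismatches, but it would have to be nearly opaque to obscure the overall rise, which seems unlikely for a thin film.

So I expect the subtracted disc curves to essentially overlay the untreated ones, with the same early rise, a similar plateau and no trend with loading. The raw traces will sit higher and the corrected ones may be a little noisier, but I wouldn't expect the silk or its processing residues to mimic inhibition.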